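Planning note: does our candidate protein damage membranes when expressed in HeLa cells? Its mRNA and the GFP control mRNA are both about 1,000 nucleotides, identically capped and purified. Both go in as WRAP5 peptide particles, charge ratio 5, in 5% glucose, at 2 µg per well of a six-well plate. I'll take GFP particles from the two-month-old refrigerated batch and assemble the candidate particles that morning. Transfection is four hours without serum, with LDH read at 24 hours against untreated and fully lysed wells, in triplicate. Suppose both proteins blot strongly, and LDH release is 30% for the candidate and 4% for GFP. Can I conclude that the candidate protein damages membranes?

LDH in the medium reports that cells have lost plasma membrane integrity, whatever the cause. Each well receives both an mRNA and an amphipathic, membrane-active peptide, so attributing the difference between 30% and 4% to the protein requires the delivery to be equally harmless in both arms.

The RNAs are matched for length, capping, purification and dose, which makes a large difference in innate immune toxicity less likely. Serum withdrawal is shared, and the untreated and lysed wells account for background and scale. A gap of 26 percentage points is also well beyond ordinary triplicate scatter.

The particles, however, differ in age. Two micrograms of RNA contains about 6 nmol of phosphate, so a charge ratio of 5 supplies about 30 nmol of positive charge. At several charges per peptide in one or two millilitres, that is a few micromolar peptide, a range in which such carriers can plausibly injure cells without serum. Over two months, aggregation, adsorption to the tube or chemical change could reduce the membrane-active fraction. Fresh particles might then cause 30% release with any cargo, while aged ones cause 4%.

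The strong GFP blot shows that the stored batch still delivers mRNA, but it does not establish equal peptide activity. GFP is stable and accumulates, so a strong band can survive a considerable loss of potency, and delivery need not decline in step with toxicity. The stored particles may be unchanged, but nothing in this experiment tests that, and triplicate wells simply repeat the same batch difference.

The conclusion is therefore not yet justified, because there is a real risk that the LDH comes from the fresh carrier. The comparison should be run with both particles assembled that morning from the same peptide stock. If the gap persists, it supports loss of membrane integrity caused by expressing the candidate, whether directly or as a consequence of cell death.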